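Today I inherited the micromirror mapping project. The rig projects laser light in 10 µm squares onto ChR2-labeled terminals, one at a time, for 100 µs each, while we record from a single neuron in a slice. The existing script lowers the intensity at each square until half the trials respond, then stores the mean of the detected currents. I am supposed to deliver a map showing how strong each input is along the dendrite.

I'm still lighting terminals directly, so that script could be mapping partial release. Threshold events can be tardy, poorly timed and about one quantum, perhaps 40% of an input's real size.

I'll give each square its own ascending energy series, with 80–100 repeats per level. The map gets the mean success where amplitude and failures first flatten and latency tightens. Small squares will keep inputs separate, which I'll test by shifting each one its own width. Since reports from other labs conflict, I'll compare threshold and plateau amplitudes on this rig first.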